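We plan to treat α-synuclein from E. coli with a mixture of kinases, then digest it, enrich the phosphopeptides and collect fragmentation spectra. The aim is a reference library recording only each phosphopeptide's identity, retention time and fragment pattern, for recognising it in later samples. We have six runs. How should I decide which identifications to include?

Collecting everything seen after a treatment can sweep in things that the treatment never made. That misleads whenever detection is taken as proof of origin. Bacterial substrate can give occasional phosphosites without added kinase, for uncertain reasons and not in every lab's hands, so anyone naming kinase targets should check against replicated substrate-plus-ATP controls.

Your library, though, makes no statement about origin. A peptide phosphorylated at a given residue has the same mass, retention and fragments however it acquired the phosphate. Background sites may well be present, and they would simply be additional valid entries.

Use all six runs on the treated material and pool the identifications. Filter at a 1% false discovery rate, require fragments that locate the phosphate unambiguously, and keep the best spectrum for each peptide and charge state.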